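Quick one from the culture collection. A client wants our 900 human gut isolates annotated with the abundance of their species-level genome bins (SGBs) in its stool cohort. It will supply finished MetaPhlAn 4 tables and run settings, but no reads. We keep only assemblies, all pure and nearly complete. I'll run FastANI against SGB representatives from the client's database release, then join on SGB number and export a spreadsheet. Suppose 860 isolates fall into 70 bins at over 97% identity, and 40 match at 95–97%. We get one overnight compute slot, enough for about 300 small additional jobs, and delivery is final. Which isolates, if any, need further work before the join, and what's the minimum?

It helps to trace where each side of the join gets its number. Your isolate gets one through whole-genome similarity to a representative. The client's row gets one through reads mapping to selected marker genes. Using the same release keeps the numbering consistent, but it does not guarantee that both methods give one organism the same label.

Contamination and missing sequence are small worries, because your assemblies are pure and nearly complete. The 40 weaker matches deserve more thought. They lie near the species boundary, where a strain may carry only some of its bin's markers, or some of a neighbour's.

It is tempting to pass the other 860, since their bin membership is convincing. However, MetaPhlAn reports some closely related SGBs as a group under one number, and a bin without adequate markers may not be reported at all. A correct assignment could then find no row and be mistaken for absence from the cohort. Every isolate in that bin would share the error, and repeating FastANI would never reveal it.

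You can check this without the client's reads by simulating reads from an assembly and seeing what MetaPhlAn calls them. For the close matches, the risk lies mostly with the bin, so one isolate can reasonably speak for the rest. Borderline isolates must speak for themselves. That makes 70 plus 40 jobs, comfortably within your slot.

Run 110 jobs: one isolate from each of the 70 bins, plus all 40 borderline isolates. Profile simulated reads at about tenfold coverage with the client's database and settings, then join on the returned labels, extending each representative's label to its bin. Mark missing or split calls as unresolved, never zero. I expect most labels to agree, but mismatches are a real risk in a final delivery.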